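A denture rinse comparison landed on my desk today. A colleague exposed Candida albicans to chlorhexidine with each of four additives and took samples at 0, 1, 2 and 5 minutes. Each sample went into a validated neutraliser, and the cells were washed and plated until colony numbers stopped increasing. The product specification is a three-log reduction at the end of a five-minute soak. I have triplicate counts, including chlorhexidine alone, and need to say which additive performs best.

This is Candida with an antifungal and a partner, so I should consider whether the readings stop too soon. They would if I were judging lasting killing during days of fluconazole exposure. There, survivors can multiply in the drug and overturn the early order, which makes 72 h counts necessary.

Here, the treatment ends at five minutes, and the specification concerns that same moment. There is no prolonged exposure during which the population could recover. Neutralisation stopped the killing, and slow colonies had time to appear. The existing counts are the right ones.

I will subtract log₁₀ of the five-minute count from log₁₀ of the initial count for each replicate, then rank the additives by their means. Comparing each with chlorhexidine alone will show what it contributes. Blank plates get reported as a reduction beyond the measurable limit, and differences within replicate scatter count as ties. The one- and two-minute samples can show which tied formula works faster.

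I can send the ranking this afternoon, marking which formulas meet the three-log requirement.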